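Dropping arms can raise false positives at a fixed trial size

In at least one simulated Bayesian trial design, dropping arms by expected loss raises familywise type I error compared with a single-stage trial, even with the same total size and final decision rule. The design has a control, two experimental arms, a binary outcome, null response rates of 0.20 and a 0.10 margin. Dropped arms remain eligible in the final decision. Dropping from about a third of the way through lifts error from roughly 3% to nearly 5%, without costing power. Earlier first looks reportedly miss the 5% target. Assuming that an unchanged size and final rule preserve your error rate therefore risks more false positives than you planned for.

The cause is unproven. Dropping might freeze a misleading early estimate that still enters the final decision. Alternatively, small arms might clear the margin more easily through noise and the pull of the prior.

By default, delay dropping by enlarging the first stage. Start by confirming that a single-stage trial at maximum size has type I error below 5% and type II error below 20%, revising the size or margin otherwise. Then, with dropping on and the total fixed, add one batch at a time to the first stage until simulated familywise error is below 5%. In this design, that takes 144 of 396 patients, in batches of 36. Error remains above the single-stage level, and over a third of the maximum sample is enrolled before any adaptation.

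To add early stopping, one workable recipe, not known to beat other tuning orders, is to set the stopping threshold next. This is the expected gain in the probability of a correct decision needed to justify another batch. Replay stored null and alternative simulations over a grid of thresholds, take the largest meeting both error targets (0.0015 here), and validate on 5,000 fresh trials.

Dropping does not always beat keeping all arms. When picking the best of three without a control, it improves accuracy at similar trial size if one arm's response rate trails both others by at least 0.4. With smaller gaps, accuracy is similar or slightly lower. Its effect on type I error in other designs is unproven, so calibrate your own rather than copying these amounts.

To see whether your planned first stage is already large enough, simulate at least 5,000 null trials at your fixed total, dropping from your earliest planned look. If error meets your target, keep that first stage. If it misses, enlarge the first stage until it passes. Either way, confirm power, then tune any stopping threshold and validate on fresh trials.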